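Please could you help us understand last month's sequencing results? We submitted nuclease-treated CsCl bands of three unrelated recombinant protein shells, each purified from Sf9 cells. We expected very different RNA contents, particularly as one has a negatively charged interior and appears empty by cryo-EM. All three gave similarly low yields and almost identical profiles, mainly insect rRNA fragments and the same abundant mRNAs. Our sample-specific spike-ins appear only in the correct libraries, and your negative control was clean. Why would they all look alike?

The likeliest explanation is that all three libraries mainly represent Sf9 background. Cellular RNA can survive CsCl banding and nuclease without any shell, and can dominate when little is packaged. Your apparently empty shell is the best clue, because it gave the same yield and profile as the others. The spike-ins argue against mixing after they were added, and our clean control argues against reagent contamination, but neither tests the purification.

The carrier is uncertain, but ribosomal debris and other RNA-protein complexes could shield RNA and stick to shells or trail through a gradient. Next are host vesicles or particles, including the retrovirus-like particles Sf9 cells produce and baculovirus, if you used it. Incomplete digestion could add to either, especially in high salt. Shells can also package abundant RNA nonselectively, but then yields should differ with interior charge.

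The decisive control is an identical mock purification from the same number of Sf9 cells expressing a non-assembling protein. Background varies with density, so collect at each shell's position, even without a visible band. A matching yield and profile would confirm background.

Meanwhile, the quickest test uses your remaining material. Dialyse out the CsCl and compare untreated aliquots with ones given RNase A/T1 for 30 minutes at 37 °C, with and without 0.5% Triton X-100. Include a naked control RNA to verify digestion, check that the shells survive, and measure rRNA and two shared mRNAs by short-amplicon RT-qPCR. Loss with RNase alone indicates accessible RNA, while loss only with detergent indicates membrane protection. Anything surviving could be either protein-bound or packaged.

For the next submission, we suggest three independent preps per shell with matched mocks. If the shells tolerate it, add detergent and digest with RNase A/T1 in 10 mM EDTA to open up ribosomes (Benzonase needs magnesium), then add size exclusion or ion exchange. Affinity capture is the fallback. Use equal shell protein input and matching mock volumes, and spike before extraction so that we can compare RNA per particle.

Count only transcripts enriched over their mock as candidate cargo, and confirm them by RT-qPCR, since sequencing measures proportions. If nothing exceeds the mock, report the RNA as indistinguishable from background, which still allows some nonselective packaging.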